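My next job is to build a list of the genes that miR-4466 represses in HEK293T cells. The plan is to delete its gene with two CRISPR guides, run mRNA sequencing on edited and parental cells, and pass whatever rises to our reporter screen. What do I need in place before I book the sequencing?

My list depends on the microRNA actually disappearing. Like miR-1275, miR-4466 is annotated on chromosome 6 but also matches transcribed ribosomal repeats, mostly missing from hg38. Transcription doesn't prove they make mature RNA: deleting the annotated miR-1275 gene abolishes its RT-qPCR signal in MCF-7 cells. Labs get differing results, so I need my own answer.

I'll search the complete hs1 assembly for candidate sources, then assay mature miR-4466 in parental cells and two sequence-confirmed complete deletions, with a spike-in and blank. I'll book sequencing once the parent is clearly positive and both clones read as blank.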